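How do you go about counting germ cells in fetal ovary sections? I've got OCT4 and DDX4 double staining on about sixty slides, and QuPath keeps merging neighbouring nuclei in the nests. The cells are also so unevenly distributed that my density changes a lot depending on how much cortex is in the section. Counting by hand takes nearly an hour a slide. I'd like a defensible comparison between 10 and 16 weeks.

I'd count a systematic random sample by hand and make the main outcome the proportions of germ cells that are OCT4 only, double positive and DDX4 only. Proportions depend less on how much stroma you cut, though you must sample the full cortical depth, because OCT4 cells sit peripherally.

Take three to five well spaced sections per ovary, blind them and outline the cortex using a written rule. Overlay a grid with a random start and count frames about 50 µm square, with two exclusion edges, aiming for 200 to 300 germ cells across at least twenty frames per ovary. Report density per cortical area as a secondary outcome, and treat each fetus as one replicate.

If you need every cell, try QuPath's StarDist extension on the nuclear counterstain, which usually separates nests much better, then train a marker classifier. Cellpose is useful where DDX4 outlines the cells clearly. Validate either against hand counts at both ages.

Nuclei enlarge as germ cells enter meiosis, so they appear in more sections and will be overcounted at 16 weeks. Measure their diameters and apply an Abercrombie correction for each class. A claim about total numbers per ovary needs disector counts through a systematically sampled whole organ.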